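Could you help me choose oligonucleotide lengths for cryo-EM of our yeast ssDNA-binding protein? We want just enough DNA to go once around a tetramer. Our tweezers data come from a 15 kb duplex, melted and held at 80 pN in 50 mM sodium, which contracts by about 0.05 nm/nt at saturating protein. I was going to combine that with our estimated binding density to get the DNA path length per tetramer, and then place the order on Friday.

Hold the order, because that contraction may contain almost no information about the path. Your tether probably still carries its peeled complement. If tetramers tie it to the taut strand, each strand bears 40 pN instead of 80 and recoils. You could be designing oligonucleotides around a wrap that does not exist.

Start with a calculation today. Describe bare ssDNA by x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Until you have a fit in your own buffer, take contour length L as 0.565 nm/nt, persistence length p as 0.72 nm, stretch modulus S as 800 pN and kT as 4.11 pN·nm. Then x(80) − x(40) is about 0.60 − 0.55 = 0.05 nm/nt, which is your entire signal. Coupling is therefore the leading explanation, although a numerical match is only indirect evidence.

Next, test it. Put both bead attachments on one strand and remove the other with an exonuclease. Verify the bare polymer curve, and repeat your experiment without changing force or buffer. If the contraction largely disappears, it relied on the second strand.

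Before accepting that conclusion, rule out sparse binding. Measure koff by washout and kobs at concentration c, calculate kon = (kobs − koff)/c, and confirm that c/(c + koff/kon) is near one. If the protein will not wash off, an oligomerization-deficient mutant helps, and also tests whether coupling takes oligomers. Similar rates on both substrates would not rescue the old amplitude.

Then measure the single strand at several lower forces, where a real wrap has a better chance to form. Equilibrate at high force, release quickly and fit the curve to distinguish lost contour length from altered persistence length. Below roughly 10 pN, account for the length gained when protein opens hairpins.

Use only the single-strand contour change in your path estimate. If you must order on Friday, buy a broad length series and screen it by gel shift.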